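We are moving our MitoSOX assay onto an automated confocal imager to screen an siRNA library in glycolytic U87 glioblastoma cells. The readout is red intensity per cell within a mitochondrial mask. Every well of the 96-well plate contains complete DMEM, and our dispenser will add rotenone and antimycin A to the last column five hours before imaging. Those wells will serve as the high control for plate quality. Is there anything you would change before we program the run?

Glycolytic cancer cells can show very little MitoSOX response to five hours of these inhibitors while they have glucose, whether you read them by microscope or cytometer. Dispensing more drug is unlikely to widen your assay window. Withdrawing glucose during treatment can widen it greatly, although withdrawal by itself does little.

Program a medium exchange for the control column. Wash twice with warm PBS, then dispense glucose-free DMEM containing normal glutamine and cystine, dialyzed serum, 0.5 µM rotenone and 100 µM antimycin A. Incubate for 4–6 hours, stain with 5 µM MitoSOX in glucose-free solution for 30 minutes, wash, and image straight away. Lower the dye concentration if nuclei light up, and exclude dead cells with a compatible stain.

Because the effect is not consistent across laboratories, devote a pilot plate to crossing inhibitors or vehicle with the presence or absence of glucose. Include 1–10 µM antimycin and some earlier time points. Then choose the mildest condition that clearly brightens the mitochondria of living, attached cells.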